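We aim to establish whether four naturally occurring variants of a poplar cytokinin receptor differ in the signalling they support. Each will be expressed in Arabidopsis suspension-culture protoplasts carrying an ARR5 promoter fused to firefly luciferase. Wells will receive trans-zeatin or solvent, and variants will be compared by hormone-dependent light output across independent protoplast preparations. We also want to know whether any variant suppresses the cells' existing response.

Recording will begin six hours after transfection. Resting these cells overnight elevates basal luminescence and greatly diminishes induction, which would leave little range for separating variants.

Because limited B-type regulator supply keeps even the early response small, one series will contain 1 µg of ARR2 plasmid per 3 µg of reporter. We expect about twice the background and a cytokinin-specific signal some sevenfold larger or more. A parallel series will lack ARR2, since it obscures inhibition by ARR4, ARR7 and ARR15 and could do likewise for a suppressive receptor. Both will include controls without poplar receptor, and empty vector will equalise DNA.

After adding 200 µM D-luciferin, we will read every five minutes, apply 1 µM trans-zeatin or solvent after one hour, and record ten further hours. The endpoint is treated minus mock area under the curve, compared within each preparation. For the series lacking ARR2, we will also examine curve shapes and total areas.

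We will report both rankings and call a variant suppressive if it consistently falls below the control in either series.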